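A labelled antibody fragment carrying a cell-penetrating peptide can stick to cells that nominally lack its receptor. Excess unlabelled fragment removes some of that signal, possibly by competing for nonspecific contacts. Anyone who counts all the displaced label as receptor binding can therefore overestimate it.

The difference between treated and untreated samples contains everything the treatment did, whatever it was meant to do.

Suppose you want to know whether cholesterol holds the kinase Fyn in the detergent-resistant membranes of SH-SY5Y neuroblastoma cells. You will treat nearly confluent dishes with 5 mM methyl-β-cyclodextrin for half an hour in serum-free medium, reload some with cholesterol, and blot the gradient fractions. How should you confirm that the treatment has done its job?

This design also assigns a whole difference to one target, so any second action in the same direction will inflate the answer. Cyclodextrin corresponds to the unlabelled fragment, cholesterol to the receptor, and other extractable lipids to the nonspecific sites. The binding assay can be corrected using receptor-free cells, but there are no cholesterol-free neuroblastoma cells, so you must measure what leaves.

A mild treatment can lower the shares of phosphatidylcholine and sphingolipids and dislodge a protein with no apparent fall in bulk cholesterol. Reloading may rescue anyway, possibly through compensation. Neither rescue nor a cholesterol reading tells you what was extracted. Reports are mixed, so establish this locally.

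1. Pellet detergent-free membranes from vehicle, treated, reloaded and time-matched recovery dishes.
2. Assay protein and cholesterol, then extract with chloroform and methanol.
3. Quantify phosphatidylcholine and sphingolipids by thin-layer chromatography with standards.
4. Calculate each loss as 1 − treated/vehicle, using amounts per milligram of protein.
5. Attribute the shift to cholesterol only if nothing else falls and reloading returns cholesterol and Fyn to baseline.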